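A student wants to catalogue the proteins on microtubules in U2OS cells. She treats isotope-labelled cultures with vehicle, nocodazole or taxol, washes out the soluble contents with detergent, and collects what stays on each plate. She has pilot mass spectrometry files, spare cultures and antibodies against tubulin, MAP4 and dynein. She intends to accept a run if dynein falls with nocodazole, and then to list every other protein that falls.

Start by reading every change as gain on other retained structures minus loss from microtubules. The plate keeps nuclei too, and their protein content responds to the drug.

**1. Should she require dynein to fall?**

No, because she could reject a successful run. Nocodazole lowers residual tubulin but can raise dynein, dynactin, BICD2 and LIS1, apparently because they move to the nuclear envelope, which survives extraction. Dynein is therefore neither a positive control nor a loading control. She should require loss of tubulin and MAP4 or EML4.

**2. How should she produce the catalogue?**

She should titrate nocodazole by tubulin staining, starting at 6 µM for one hour and expecting a few stable microtubules to survive. Alongside it she needs vehicle and taxol (6 µM, 30 minutes).

She then extracts for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. After dissolving the residues in 8 M urea and checking her controls, she mixes them equally and calculates normalised log2(drug/vehicle) across replicates.

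She ranks proteins by nocodazole depletion, tests sliding windows of ten for microtubule annotation enrichment, and cuts where enrichment vanishes for ten consecutive windows. Taxol enrichment adds support but is optional, since taxol displaces real binders such as MAP4 and EB3.

**3. What should she do with proteins that rise or stay level?**

A rise suggests relocation, especially when members of a complex rise together. She should image candidates with and without nocodazole, before and after extraction, checking the nuclear rim first for those that rise. Neither outcome excludes microtubule binding, since gains can hide losses and weak binders wash away. The fractionation evidence comes from one human cell line, and partner relocation is partly inferred, so she must measure the effect in her own cultures.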